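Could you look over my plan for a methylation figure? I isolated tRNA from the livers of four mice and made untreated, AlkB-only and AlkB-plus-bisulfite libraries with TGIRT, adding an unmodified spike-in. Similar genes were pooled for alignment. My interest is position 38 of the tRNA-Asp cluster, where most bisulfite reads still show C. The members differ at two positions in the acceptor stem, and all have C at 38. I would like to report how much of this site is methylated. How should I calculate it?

You can use ordinary C retention, C/(C+T), for this site.

Pooling causes trouble when some expressed members encode U where others encode C. A modified uridine, most notably probable acp3U around position 20, survives AlkB and is often read as C after TGIRT, which mimics methylation. Your members all encode C at 38, so there are no U-encoding transcripts to contribute false Cs or to dilute real ones. The acceptor stem differences do not affect this count, and you need neither separate the members nor correct for their shares.

1. Check conversion in each library. The cytosines of the unmodified spike-in should read almost entirely as T. Also look at other cytosines in the cluster, since folded tRNA can convert less readily than a spike-in.
2. Inspect position 38 in the untreated and AlkB-only libraries. It should read cleanly as C in both, because m5C pairs normally during reverse transcription. Mismatches that disappear with AlkB would suggest another modification, such as m3C.
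3. Count good-quality C and T calls at position 38 in the AlkB-plus-bisulfite library, using the whole cluster. Calculate C/(C+T) separately for each mouse and record the coverage.
4. Look at the surrounding cytosines on the same reads. Runs of retained C through the neighbouring stem suggest incomplete conversion, whereas an isolated retained C supports methylation. Position 38 is too far from the 5′ end for trimming of leading Ts to be a concern.
5. Report the four values with their mean and spread, alongside the background non-conversion rate.

Position 38 is an established m5C site in tRNA-Asp. If these routine checks pass, call it m5C and present the retention as your estimate of the methylated fraction of the cluster.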